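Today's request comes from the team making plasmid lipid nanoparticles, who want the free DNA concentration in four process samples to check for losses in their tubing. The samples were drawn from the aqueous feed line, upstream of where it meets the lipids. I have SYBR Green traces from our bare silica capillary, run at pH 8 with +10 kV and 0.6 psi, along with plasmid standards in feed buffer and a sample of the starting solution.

The words "plasmid" and "nanoparticles" make me check what could be under the peak. When intact DNA-loaded particles are present, they pick up dye and travel with free plasmid under these conditions, although free mRNA would separate. For such a mixture I would suppress electroosmotic flow with a neutral coating and use about −10 kV with 0.6 psi, so that the DNA came through first.

These samples, however, were collected before any lipid joined the stream. They contain no particles to overlap the DNA or shield it from the dye. The traces I already have are suitable, and there is nothing to disrupt.

I'll integrate the plasmid peaks the same way in samples and standards, fit area against standard concentration, and make sure the unknowns fall within the linear range. After correcting for dilution, I'll calculate percent loss as 100 × (1 − sample concentration / starting concentration). Then I can send the team their four concentrations and losses, leaving the instrument set up as it is.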